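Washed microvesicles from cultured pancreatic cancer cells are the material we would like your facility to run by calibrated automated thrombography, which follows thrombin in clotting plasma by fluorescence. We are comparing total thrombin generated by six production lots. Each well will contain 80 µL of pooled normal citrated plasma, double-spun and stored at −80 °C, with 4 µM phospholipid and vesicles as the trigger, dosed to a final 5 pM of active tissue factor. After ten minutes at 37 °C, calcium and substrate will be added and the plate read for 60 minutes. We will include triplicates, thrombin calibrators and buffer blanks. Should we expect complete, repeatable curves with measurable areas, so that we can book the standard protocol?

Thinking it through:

The strength of the trigger largely decides whether a thrombin curve finishes within the reading window. Tissue factor at 5 pM with 4 µM phospholipid is the standard condition for platelet-poor plasma, typically giving a lag of a few minutes and a return to baseline well inside an hour. Since the vesicles are dosed by active tissue factor, differences in particle number or inactive antigen should not leave any lot too weak to start the reaction.

Vesicles also bring their own phosphatidylserine, which could vary between lots and alter the surface available to clotting enzymes. However, 4 µM added phospholipid already brings total thrombin close to its plateau, so extra membrane should have little effect on the area. Washing removes most culture medium components, and double spinning minimises platelet fragments in the thawed plasma.

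The ten-minute warming step might appear to allow premature clotting or inhibition of the trigger. Citrate keeps free calcium too low for the clotting complexes to work, and efficient inhibition by tissue factor pathway inhibitor depends on factor Xa, which has not yet been generated. Some contact activation can occur without calcium, but at this dose the tissue factor route dominates. Buffer blanks may eventually generate thrombin, without implying any fault in the test wells.

Finally, an area becomes unreliable if substrate runs out or thrombin activity fails to decay. Total thrombin is limited by the prothrombin in the plasma, and normal pooled plasma supplies normal antithrombin to clear it, so the usual substrate concentration should suffice. The calibrators correct for substrate consumption and optical quenching, while the standard analysis subtracts the residual signal from thrombin bound to alpha-2-macroglobulin.

Complete, repeatable curves with measurable areas are very likely for all six lots, with triplicates generally expected to agree within about 10%. The standard protocol suits these samples and can be booked as planned.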